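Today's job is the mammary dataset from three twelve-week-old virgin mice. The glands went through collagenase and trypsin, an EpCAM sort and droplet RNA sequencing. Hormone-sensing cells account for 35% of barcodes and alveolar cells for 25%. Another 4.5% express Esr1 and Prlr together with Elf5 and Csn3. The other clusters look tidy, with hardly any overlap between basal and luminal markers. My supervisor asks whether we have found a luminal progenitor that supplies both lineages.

My first concern is that these two luminal types share tight junctions. An undigested pair could pass the sorter and would look just like this progenitor. Such pairs can bring doublet estimates to around 30%, while the loading chart predicts only accidental co-encapsulation. The clean basal-luminal boundary says little about luminal cells sticking to each other.

Could pairs supply this many barcodes? Dividing the mixed fraction by twice the product of the parent fractions gives 0.045 / (2 × 0.35 × 0.25), an overall rate near 26%. That is plausible. It assumes random pairing and runs high for preferred partners or large mixed clusters. Had it been extreme, I would investigate the digest, ambient RNA and whether real cells were mixed in.

Integration and trajectories must wait while I cluster each mouse separately. Cell cycle scoring comes first, because Mki67-positive dividing cells can also have large libraries and mixed markers, and I want to retain them.

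The central comparison is with an artificial pair. I will take the mean normalized hormone-sensing profile and the mean alveolar profile, average them equally, and correlate the result with the candidate's mean. My criterion is 0.99 or higher, with each parent's own correlation as a baseline. I also need to see whether the candidate exceeds both parents in UMIs and genes, has no markers of its own, and collects the DoubletFinder calls. For those, I will set the expected rate to 20% and pN to 0.25, sweeping pK for each mouse.

Only if all four criteria hold will I drop it as putative doublets. Ordinary counts or unique markers would protect it. Afterward I will pool the cleaned mice and screen again at 10%.

I should also see whether it recurs under other digestion protocols, remembering that tracing supports separately maintained adult luminal lineages. Embryonic glands would be different, since co-expression is expected there. My thresholds are practical ones and rare intermediates remain possible, but a progenitor claim needs both programs seen in individual cells in sections.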